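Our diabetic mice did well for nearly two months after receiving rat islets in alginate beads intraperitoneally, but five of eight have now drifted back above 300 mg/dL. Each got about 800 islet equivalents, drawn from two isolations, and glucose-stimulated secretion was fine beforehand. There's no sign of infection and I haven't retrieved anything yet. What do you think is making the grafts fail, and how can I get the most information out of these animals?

The likeliest cause is a host response to the rat tissue, with shed antigens driving overgrowth that starves the islets. Next come hypoxia or exhaustion of a marginal surviving mass, then bead breakage.

I'd retrieve soon, before the failing grafts deteriorate further.

1. Check whether failures track with islet isolation or bead batch.
2. Collect paired glucose and serum from all eight for C-peptide and anti-rat antibodies. Most C-peptide assays won't distinguish rat from mouse.
3. Lavage the five failures and one or two working controls. Save the first wash for cells and cytokines, count free, stuck and broken beads, and fix the omentum. Lavage alone favors the cleanest beads.
4. Score overgrowth and viability, test secretion at 2.8 and 16.7 mM glucose, and stain sections for insulin, macrophages and collagen.
5. Keep every pancreas for insulin staining, because native recovery can masquerade as graft success. Follow the remaining mice, then remove their beads to see whether diabetes returns.

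Overgrowth mainly on beads containing islets suggests a xenogeneic response, so try costimulation blockade or immunodeficient recipients. Overgrown empty beads implicate the material and call for purer alginate. Clean beads with necrotic islet centers favor smaller islets and lower loading density, while viable, degranulated islets suggest increasing the dose. Broken beads need stronger crosslinking, such as added barium.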